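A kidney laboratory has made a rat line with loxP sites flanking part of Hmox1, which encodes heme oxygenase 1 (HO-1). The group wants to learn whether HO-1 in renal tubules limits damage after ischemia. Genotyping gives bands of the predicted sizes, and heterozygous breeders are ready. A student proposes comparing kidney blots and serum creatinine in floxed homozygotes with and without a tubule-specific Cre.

Question 1. Which comparison should come first?

Compare Cre-negative homozygotes with wild-type littermates after ischemia, because resting kidneys make little HO-1. Confirm injury with an independent marker. Subtract blot background, normalize to loading, and calculate retained expression as induced homozygote signal divided by induced wild-type signal. Also sequence both insertion junctions for damaged splice sites, and check that about 25% of intercross weanlings are homozygous.

Question 2. Why could the student's design mislead?

It assumes the inserted DNA is harmless, which genotyping cannot show. Most floxed alleles are sound, but mouse Atf4 MGI:4360510 reportedly acts as a null without Cre because its cassette disrupts the first splice donor. A similar fault would leave both rat groups deficient and make HO-1 seem unimportant.

Question 3. How does retained expression guide the decision?

A value near one, judged against wild-type variation, supports the proposal if the rats are normal and Cre removes the protein. An intermediate value requires wild types in every experiment. A value near zero means that the tubule question needs another allele or targeted knockdown.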